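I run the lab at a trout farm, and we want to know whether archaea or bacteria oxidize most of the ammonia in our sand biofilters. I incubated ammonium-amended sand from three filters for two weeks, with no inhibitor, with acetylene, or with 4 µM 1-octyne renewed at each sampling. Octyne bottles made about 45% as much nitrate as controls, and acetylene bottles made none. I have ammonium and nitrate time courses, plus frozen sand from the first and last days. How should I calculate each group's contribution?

Start with the frozen sand, because you need to know whether octyne stopped the bacteria. In sediment, they can keep roughly a tenth to over half of their activity despite redosing. That evidence comes from gene counts and modeling, so test your own material. Acetylene blocks both groups and cannot validate octyne.

Without growth, and with archaea unaffected, your ratio is R = a + f(1 − a), where a is the archaeal share and f is the fraction of bacterial activity remaining. Your 45% could be almost entirely bacterial.

1. Measure bacterial and archaeal amoA by qPCR at both dates in every treatment. Bacterial growth alongside nitrate production under octyne indicates incomplete inhibition, assuming these cells grow only by oxidizing ammonia.

2. Compare archaeal growth across treatments. Similar growth under acetylene is probably unrelated to nitrification.

3. Add no-ammonium bottles and, ideally, several octyne doses for each filter. Base rates on nitrate, since nitrogen released from the sand masks ammonium consumption.

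4. If inhibition proves complete, subtract as usual. Otherwise, fit all treatments together, one filter at a time, giving each group these equations:

   r = f × vmax × B × C/(K + C)

   dB/dt = Y × r − k × B

   Here vmax is maximum rate per cell, B cell density, C ammonium, K half-saturation, Y yield and k decay. Nitrate production is the sum of both rates. Assume three amoA copies per bacterium and one per archaeon. Fix f at one in controls and zero under acetylene. Under octyne, estimate it for bacteria and keep it at one for archaea.

5. Use Bayesian fitting with literature priors, log-transform nitrate and gene counts, and give scarce measurements extra weight. Add ammonium release, assimilation or nitrification-independent archaeal growth if needed.

6. Integrate each group's uninhibited rate to obtain its share. Distrust poor fits, and flag parameters that merely repeat their priors.

Standard primers miss comammox, so assay them separately or state that the bacterial share may include them.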